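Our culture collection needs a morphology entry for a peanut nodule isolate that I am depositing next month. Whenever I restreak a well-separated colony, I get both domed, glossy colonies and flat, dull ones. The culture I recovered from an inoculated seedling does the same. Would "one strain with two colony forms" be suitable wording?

Hold the deposit until you have dispersed a colony in sodium deoxycholate buffer, with five minutes of vortexing at full speed. Two organisms can travel together through streaks and nodules, so their reappearance does not show that they are one strain. The best concentration is unknown, so run a dilute series with a no-detergent control and choose one that leaves both types alive. Dilution-plate, allow at least a week, and restreak several colonies of each form. If they breed true and their fingerprints differ, deposit two strains.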